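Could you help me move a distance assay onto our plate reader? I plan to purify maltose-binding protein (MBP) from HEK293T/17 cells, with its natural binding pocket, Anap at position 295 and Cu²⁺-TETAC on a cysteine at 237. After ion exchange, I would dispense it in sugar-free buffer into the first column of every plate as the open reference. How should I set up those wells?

Each well's quenching reports how near the copper sits to Anap, and closure brings this pair about 8 Å closer. However, labeled MBP from these cells can read closed and disregard maltose even after thorough washing and ion exchange, possibly because a cellular ligand stays bound. Your reference column could therefore be wrong by the entire movement.

Begin with a pilot plate containing protein with and without saturating maltose. Include matching wells of a construct lacking the acceptor cysteine. For each condition, subtract the buffer blank and divide fluorescence after acceptor addition by fluorescence before it. The FRET efficiency is E = 1 − (sample ratio/control ratio), and the distance is r = R₀(1/E − 1)^(1/6), where R₀ is the Förster radius.

If maltose raises quenching and shortens the distance by 8 Å or somewhat less, keep your construct. If both conditions read closed, introduce W340A, a pocket-weakening mutation that gives reproducible switching. Once you see that shift, fill your open wells with sugar-free mutant and your closed wells with mutant in 10 mM maltose.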